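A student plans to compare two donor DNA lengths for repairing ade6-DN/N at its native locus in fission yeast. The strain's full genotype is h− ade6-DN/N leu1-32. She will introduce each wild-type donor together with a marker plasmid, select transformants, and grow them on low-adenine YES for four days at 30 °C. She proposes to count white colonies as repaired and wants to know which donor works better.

The genotype contains no silencing reporter, so the only possible source of working Ade6 is the repaired gene at its normal location.

**Question 1. Is white the right color to count, given that the strain starts with ade6-DN/N?**

Yes. Counting only whites causes trouble when that allele accompanies a pericentromeric ade6+ reporter and the goal is to find heterochromatin mutants. Complete loss of H3K9 methylation then looks pink, although results differ between labs and anyone running such a screen should check a matched clr4∆ control. Here, color reports whether the native gene works. Unrepaired cells accumulate red pigment when adenine is scarce, and native ade6+ cells do not. A methyltransferase mutant would add nothing to this experiment.

**Question 2. How should she score the plates and compare the donors?**

She should transform portions of the same culture with equal molar amounts of each donor and include a portion with no donor. Each independent transformant should be scored once, on the same batch of low-adenine medium as the red parent and a native ade6+ reference. After four days, she should divide the number of white transformants by the total scored for each treatment. The portion without donor shows how often whites arise for other reasons. She should then restreak a sample of whites, check that they grow without adenine, and verify the restored locus by PCR and sequencing. Repeating the transformation with independent cultures will show whether a difference is consistent.

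**Question 3. Should she add uniformly pink colonies to the repaired total?**

No. A correctly repaired cell is simply ade6+ and should resemble the white reference, so including pinks could inflate her estimate. She should count whites as proposed and choose the donor that consistently gives the higher fraction of verified repairs.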